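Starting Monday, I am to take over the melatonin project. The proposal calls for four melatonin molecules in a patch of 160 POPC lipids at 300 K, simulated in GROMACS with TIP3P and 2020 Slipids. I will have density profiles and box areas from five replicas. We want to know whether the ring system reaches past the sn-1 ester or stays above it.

Everything here is measured against the sn-1 ester. In pure POPC at this temperature, the update sets it level with the sn-2 ester and worsens sn-1 order, even as headgroup and glycerol order improve. My box areas would look fine anyway.

I'll therefore rebuild with the original POPC, taking both cutoffs to 1.4 nm and using Verlet lists, particle-mesh Ewald and dispersion corrections.

Is that certain to work? For this bilayer defect, yes. The original avoids it and fits experimental sn-1 order and thickness better, whether the culprit proves to be the glycerol refit or a bad torsion in the release or topology. It does not guarantee the right melatonin depth, as the consequences for solutes haven't been established. I'll also have to disclose poorer headgroup and glycerol order, incorrect g1 splitting, and the sn-2 C2 and C3 splitting errors common to both versions.

If we end up claiming a preference for one chain, I'll repeat key replicas with the update. Monday's five runs will use the original.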